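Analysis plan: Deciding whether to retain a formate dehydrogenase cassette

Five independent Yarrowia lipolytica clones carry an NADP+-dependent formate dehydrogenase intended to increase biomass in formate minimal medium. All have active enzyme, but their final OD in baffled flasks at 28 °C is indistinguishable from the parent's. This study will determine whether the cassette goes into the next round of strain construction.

Untreated growth alone cannot decide this, because oxidative damage from the cassette could offset its benefit. Both strains will therefore receive 10 mg/L butylated hydroxytoluene or matched acetone. The primary endpoint is I = (protected engineered / protected parent) / (unprotected engineered / unprotected parent), using final biomass. Success requires a confidence interval for log I above zero and superiority over the protected parent. Because published findings conflict, we will also measure reactive oxygen species in every group. If protection fails to lower elevated levels, a negative result will count as inconclusive.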